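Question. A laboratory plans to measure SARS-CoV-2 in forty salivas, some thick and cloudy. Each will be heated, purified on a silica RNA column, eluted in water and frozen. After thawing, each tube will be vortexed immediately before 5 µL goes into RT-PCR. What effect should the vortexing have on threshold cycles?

Model answer. Mixing a biological sample just before an enzyme reaction raises the question of carryover, since accompanying substances can suppress activity. For example, an enzyme that opens sequencing adapters cuts poorly in a finished ligation, probably because of an unidentified leftover.

In unextracted saliva, resuspended particles can raise threshold cycles and cause false negatives, even with normal RNase P amplification. Reports vary, so users of that method should check whether five minutes of settling and sampling only the supernatant helps.

That effect requires particles in the tube. Here the column has already removed them, leaving dissolved RNA. Vortexing should cause no delay and will even out the thawed solution. Mix, collect the droplets and pipette as usual.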